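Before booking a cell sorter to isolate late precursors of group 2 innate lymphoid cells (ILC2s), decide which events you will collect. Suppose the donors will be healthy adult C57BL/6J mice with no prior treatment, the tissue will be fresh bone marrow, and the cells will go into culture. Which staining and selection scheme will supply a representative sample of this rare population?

1. Stain for α4β7, but omit it from the sort logic. The standard α4β7⁺ progenitor gate throws away some late ILC2 precursors from resting adult C57BL/6J marrow, where their surface levels are low.
2. Remove dead cells, doublets and cells with CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119 to clear other lineages.
3. Choose CD127⁺ CD135⁻ and then ST2⁻ IL18Rα⁺ cells. ST2 is the exclusion marker because about one in twenty ST2⁺ ILC2s slips past CD25.
4. Sort PD-1⁻ IL17RB⁺ cells, which separates late precursors from the PD-1⁺ stages.
5. If you want an α4β7 gate, measure its cost in a few mice, since the proportion lost remains uncertain. Use controls missing one antibody each to locate background. Troubleshoot first if PD-1⁺ IL17RB⁻ uncommitted progenitors aren't α4β7-bright, as they are your positive control.
6. Compare late precursor numbers with that gate on and off. If it removes few, you can use it. Otherwise, collect across the full α4β7 range.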